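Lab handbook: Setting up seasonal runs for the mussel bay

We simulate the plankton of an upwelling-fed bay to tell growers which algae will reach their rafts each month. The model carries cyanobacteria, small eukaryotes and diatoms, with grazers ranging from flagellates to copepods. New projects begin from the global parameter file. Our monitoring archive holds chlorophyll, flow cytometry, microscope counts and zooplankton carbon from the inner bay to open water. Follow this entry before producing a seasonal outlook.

1. Find the term that reduces grazing at low food. A refuge shared by all grazers, whether Ivlev, sigmoid or a fixed threshold, can leave diatoms the rarest group despite upwelling. The likely cause is excess protection for small cells, which already compete best for nutrients.

2. Assign each grazer its own threshold, T = a·V^0.27, where V is its volume in µm³ and T is in mmol C/m³. Begin with a = 0.012, which better fits the few feeding measurements available. This step matters most, because it keeps small grazers feeding at low concentrations while large cells build up.

3. Add up all prey biomass for each grazer, weighted by size preference, and call it F. The threshold applies to this whole food supply.

4. Calculate X = max(F − T, 0), so that feeding stops below the threshold.

5. Set specific ingestion to gmax·X/(X + k)·(1 − exp(−ΛX)). Here gmax is the maximum rate, k is the half-saturation constant and Λ is 1 m³/mmol C. This is total intake, so apportion it among the prey.

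6. Make two more runs, one with a = 0.025, which favors larger plankton, and one with a common threshold. Freeze all other settings so that differences can be traced to the refuge.

7. Select a using group biomass from bay to open water, seasonal succession and the ratio of zooplankton to phytoplankton carbon. Chlorophyll cannot decide, since very different communities give similar totals.

8. Leave other tuning until last. Shifting a common threshold or broadening prey preferences is unlikely to recover diatoms.

9. Record which size classes survive, because zooplankton richness may fall and the largest diatoms may still vanish. The scaling lacks experimental confirmation, and its behavior with prey switching or other zooplankton mortality terms is unknown, so repeat step 7 whenever those change.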